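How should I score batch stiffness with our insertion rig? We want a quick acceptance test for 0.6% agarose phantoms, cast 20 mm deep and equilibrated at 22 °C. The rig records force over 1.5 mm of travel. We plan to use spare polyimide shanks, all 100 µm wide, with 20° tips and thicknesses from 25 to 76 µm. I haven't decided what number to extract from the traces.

Best answer: Most people would ask about temperature first, but equilibrating every batch at 22 °C covers that.

My concern is that you would be measuring stiffness with a test that breaks the sample. Once a tool is inside, its load also reflects how the material tears and how much it drags on the tool. Equally stiff samples can therefore give very different readings.

Your spares span a change in tearing behaviour. At 20°, shanks up to about 50 µm thick tend to make straight cracks, while those at 76 µm can make either straight or conical ones. A good batch tested with a thick spare might be rejected as far too stiff.

The difference can be large. Force stays almost constant with a straight crack, whereas cones compress the gel ahead and can multiply the slope by tens. Not every lab sees such tidy behaviour, and friction can make even sharp probes climb, so check it on your rig.

For stiffness, use the slope before puncture with one fixed geometry and speed, relative to a reference gel. Shallow indentation with a rounded tip would be better still. If you also want a penetration score, keep to the 25 µm shanks. Film trial runs with DiI at 2 mg/mL in ethanol, which stains cracks after a few seconds, and record the pull during withdrawal. Whenever a batch gives a steep slope, look for cones and substantial withdrawal force before blaming its stiffness.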